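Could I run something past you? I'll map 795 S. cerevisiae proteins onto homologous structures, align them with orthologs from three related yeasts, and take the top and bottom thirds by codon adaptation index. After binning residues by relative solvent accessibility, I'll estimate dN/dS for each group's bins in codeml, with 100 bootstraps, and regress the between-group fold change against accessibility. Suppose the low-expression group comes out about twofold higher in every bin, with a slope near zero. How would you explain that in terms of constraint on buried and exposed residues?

Let's write the rate in each bin as a baseline set by accessibility, multiplied by a factor set by expression. When we divide one group by the other, the baseline cancels and leaves a constant. With illustrative numbers, buried residues might go from 0.04 to 0.02 as expression rises, and exposed residues from 0.16 to 0.08. The absolute gap grows toward the surface, but the ratio stays at two.

Before we interpret that, we should look at the denominator. Genes with high codon adaptation are under selection for preferred codons, which lowers their dS. That raises their dN/dS, so it shrinks the gap between groups and cannot have created it. Could it hide a slope? For that, the between-group ratio of dS would have to vary with accessibility by just enough to cancel a trend in dN. Preferred codons are somewhat enriched at buried sites, but codon selection acts largely across whole genes. Concealing a change from threefold in the core to 1.5-fold at the surface would need a twofold shift in the dS ratio, far more than we would expect. Plotting dN and dS separately from the codeml output will show any small residual effect.

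So we can read the result as two constraints that combine roughly multiplicatively. Burial determines how tolerant a position is relative to others in the protein, and high expression roughly halves dN/dS at buried and exposed positions alike. Cores remain more conserved than surfaces in both groups, by about the same factor. This fits a protein-wide cost that grows with abundance, such as misfolding together with unwanted interactions, and argues against extra constraint confined to either the core or the surface. The flat line doesn't identify which cost is responsible, and the twofold figure probably understates the difference in amino acid substitution rates.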